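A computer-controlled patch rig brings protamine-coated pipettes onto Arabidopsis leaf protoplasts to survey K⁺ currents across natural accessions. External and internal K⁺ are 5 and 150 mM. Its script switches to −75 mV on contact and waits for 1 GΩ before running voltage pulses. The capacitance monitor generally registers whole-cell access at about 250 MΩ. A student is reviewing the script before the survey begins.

Arabidopsis leaf protoplasts that open before gigasealing often develop runaway inward current when held negative, whoever operates the pipette.

**1. What should the student change?**

Waiting at −75 mV risks losing cells. The script should command 0 mV before contact, throughout settling and between pulses, although K⁺ channels remain open.

**2. When should pulsing start?**

It should start once current has dropped and steadied, usually within ten minutes, and small steps confirm adequate resistance and access.

**3. How certain is the benefit?**

It rests on one laboratory's observations, so the student should check drift and survival on this rig.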